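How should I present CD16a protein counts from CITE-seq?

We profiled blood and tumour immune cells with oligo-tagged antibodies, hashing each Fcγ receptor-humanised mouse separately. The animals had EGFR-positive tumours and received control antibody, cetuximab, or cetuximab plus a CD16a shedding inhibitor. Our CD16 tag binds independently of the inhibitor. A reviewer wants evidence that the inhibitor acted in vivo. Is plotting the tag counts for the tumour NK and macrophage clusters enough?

Use your blood NK cells for that claim. Annotate them without CD16, summarise the normalised CD16a tag signal per mouse, and make two comparisons. Cetuximab should fall below control, and the combination should lie above cetuximab. Without the first difference, you cannot claim rescue.

Tags report surface abundance just as flow cytometry does. In tumour NK cells and macrophages, that can decline with an effective combination, probably because synthesis and internalisation matter alongside shedding, though this is unproven. Show those clusters separately, and don't interpret low counts there as inhibitor failure.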